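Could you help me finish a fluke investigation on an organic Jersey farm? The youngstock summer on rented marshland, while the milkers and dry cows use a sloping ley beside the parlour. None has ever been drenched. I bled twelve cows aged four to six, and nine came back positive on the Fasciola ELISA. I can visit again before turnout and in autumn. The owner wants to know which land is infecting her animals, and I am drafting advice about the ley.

The customary reading blames the ley, yet flukes acquired on the marsh could keep even most of those untreated cows positive years later. Before turnout, obtain numerical antibody values for second-season heifers, first-lactation cows and your oldest cows, adding coproantigen and egg counts for the adults. Moderate values falling with age and scarce eggs favour leftover infection. Consistently high values, strong antigen results and several shedders favour fresh infection. That distinction comes from few herds, so rebleed seronegative milkers in autumn. Conversion without other exposure implicates the ley, while continued negatives indicate low risk that season.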